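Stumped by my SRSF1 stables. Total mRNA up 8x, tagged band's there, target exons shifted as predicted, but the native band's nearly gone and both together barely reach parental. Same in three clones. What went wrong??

Probably nothing went wrong. SRSF1 regulates its own production, through unproductive splicing of its 3′ UTR and repression of its translation, so your tagged protein has shut down the native gene's output and largely replaced it. Three clones agreeing, with the predicted exon shifts, fits that well. The eightfold mRNA is presumably mostly transgene, and needn't yield eightfold protein, particularly as cells expressing a lot may be lost during cloning.

To confirm, run RT-PCR with primers specific to the endogenous 3′ UTR. Expect less of the productive transcript and relatively more of the spliced, decay-sensitive isoforms, which are easier to see after about four hours of cycloheximide. Unchanged RNA would still leave translational repression possible.

Since the exons shift at apparently normal total protein, check two other things. Your antibody may under-read the tagged form, especially if its epitope is near the tag, so repeat with one against another region, using whole-cell SDS lysates and a dilution series. The tag might also alter activity or localization, which comparison with an untagged construct would reveal.

If you want tagged SRSF1 at roughly physiological levels, keep these clones and describe them as replacement lines. For true overexpression, use a doxycycline-inducible, coding-sequence-only construct and harvest at 24 to 48 hours, expecting perhaps two to threefold. Screening more constitutive clones is unlikely to help.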